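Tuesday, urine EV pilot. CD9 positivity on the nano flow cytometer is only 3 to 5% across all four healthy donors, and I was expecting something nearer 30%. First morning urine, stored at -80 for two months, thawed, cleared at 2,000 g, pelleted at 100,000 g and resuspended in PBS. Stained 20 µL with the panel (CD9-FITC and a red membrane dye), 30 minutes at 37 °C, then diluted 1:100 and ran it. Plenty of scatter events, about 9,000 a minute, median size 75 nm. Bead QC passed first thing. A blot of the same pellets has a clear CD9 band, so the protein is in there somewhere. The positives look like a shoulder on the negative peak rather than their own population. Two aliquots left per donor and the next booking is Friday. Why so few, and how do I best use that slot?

My best bet is dim staining: the shoulder suggests that 75 nm vesicles carry too little FITC to clear the free antibody background. Uromodulin probably also inflates the scatter count, since it pellets with EVs. Quenching by the membrane dye comes third. The blot can't tell me what fraction carries CD9.

For Friday, I'll use one aliquot per donor and keep the other:

1. Beforehand, I'll get CD9-PE or a bright equivalent that suits the filters, and check leftover blot material for uromodulin at about 90 kDa.
2. I'll pool part of each aliquot and treat half the pool's pellet with 200 mg/mL DTT for 10 minutes at 37 °C, then wash thoroughly. Reduction can damage CD9 epitopes, so the untreated half matters.
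3. On the untreated half, I'll compare three antibody concentrations, with and without membrane dye, and remove free antibody from one tube by SEC.
4. I'll include unstained, reagent-only, isotype and detergent controls, then run the donors under the best condition.

Better separation with PE or cleanup means sensitivity, while recovery without dye means interference. Fewer scatter events with steady CD9 counts means uromodulin.

If nothing helps, I'll purify the reserves by SEC. Either way, I'll report CD9 positives per mL and per membrane-positive event, since 30% may assume a different denominator.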